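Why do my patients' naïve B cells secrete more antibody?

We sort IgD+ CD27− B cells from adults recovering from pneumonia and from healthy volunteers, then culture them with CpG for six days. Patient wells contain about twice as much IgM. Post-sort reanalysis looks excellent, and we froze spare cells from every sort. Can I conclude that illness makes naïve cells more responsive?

Not yet, because memory cells could explain it, and reanalysis with identical markers cannot expose them. Sequence receptors from your spare cells, count mutations per sequence, and compare the heavily mutated share between groups.

In computational CITE-seq gating, memory cells can make up roughly 30% of this gate, varying with disease. Real sorts seem far cleaner, though nobody knows why, and mixed reports make your own check necessary.

Reserve additional CD20, CD21 and CD24 gates for proven contamination. They cost cells, have only computational support, and leave the disease bias unresolved.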